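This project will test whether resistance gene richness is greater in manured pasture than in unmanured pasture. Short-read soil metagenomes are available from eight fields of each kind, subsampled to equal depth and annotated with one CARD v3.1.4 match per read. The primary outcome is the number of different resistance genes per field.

Simply counting names would overstate richness, because one allele can appear under several. In this release, for instance, OXA-33 and OXA-140 are incomplete duplicates of OXA-4.

Before comparing fields, we will align all detected references within their families and collapse each exact fragment into the full-length allele containing it. Those three labels will count once, provisionally as OXA-4, without substituting the commonly reported OXA-1. We will confirm names against complete genes assembled from each field. Variants with independently supported sequence differences will stay separate, and richness will be calculated from the resulting list.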